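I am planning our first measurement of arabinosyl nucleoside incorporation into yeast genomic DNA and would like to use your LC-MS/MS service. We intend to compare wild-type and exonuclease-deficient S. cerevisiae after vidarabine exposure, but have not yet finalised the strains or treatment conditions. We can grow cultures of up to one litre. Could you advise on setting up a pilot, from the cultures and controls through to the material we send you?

I would start with a small pilot to establish whether araA is detectable in DNA before comparing genotypes. Cultures of 100 ml should be ample.

1. Settle the strains first. Yeast barely phosphorylates vidarabine, so use a background expressing human ADK and DCK. ADK is the likely activator, as DCK handles araA poorly. The pair suffices in W303 on the medium below, so add the transporter hENT1 only if sensitivity stays weak despite kinase expression. If you mean proofreading deficiency, pol3-D520V is a sensible first mutant, since Pol δ proofreading can mask the Pol ε defect in pol2-4. Both strains should carry identical transgenes and express them equally.

2. Run growth curves in synthetic medium lacking thiamine, adenine, uracil and leucine, with strains made prototrophic accordingly, since native uptake may not suffice in richer media. Use roughly 10 µM to 1 mM vidarabine, with matched DMSO. Choose a dose that slows the mutant by about 30 to 50%, since incorporation requires continuing replication.

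3. Treat both strains at OD600 0.2 to 0.3 for about four hours with vehicle, that dose and a threefold higher dose, solubility permitting. Duplicates give twelve samples. Record starting and final ODs, because differences in DNA synthesis affect the comparison.

4. Add a carryover control, with drug added to chilled cells immediately before harvest. Please also prepare extra untreated DNA for spike recovery and calibration.

5. Wash cells twice in cold water, then extract using Zymolyase, thorough RNase treatment, proteinase K and a genomic DNA column. RNA removal is particularly important because adenosine and araA have the same mass and main fragment. Finish with ethanol precipitation or centrifugal filtration to remove free drug and nucleotides.

6. Aim to send 10 to 20 µg of undigested DNA per sample, quantified fluorometrically, in about 50 µl of water on dry ice. Include a sample sheet and a few milligrams of your vidarabine.

The analysis would involve digestion to nucleosides, with a deaminase inhibitor such as pentostatin to protect araA, and reporting araA per million deoxyadenosines. Please send the drug and untreated DNA first, so that we can establish separation from adenosine, the detection limit and the final DNA requirement.

If the signal clearly exceeds carryover, move to four biological replicates at one dose. If not, measuring intracellular araATP would help distinguish poor activation from low incorporation, with radiolabelled vidarabine as a fallback.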